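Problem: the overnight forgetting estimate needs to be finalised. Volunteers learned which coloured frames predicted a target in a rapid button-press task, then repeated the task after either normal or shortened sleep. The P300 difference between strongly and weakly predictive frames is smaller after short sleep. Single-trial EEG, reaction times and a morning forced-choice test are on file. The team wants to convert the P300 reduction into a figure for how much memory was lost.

Possible cause: Tired volunteers may remember the frames but use them less often. If the P300 enhancement accompanies only prepared trials, halving their share roughly halves the difference without any forgetting.

Diagnosis: Work within each person and session, treating those who know the rule separately. Use parieto-occipital amplitude 300–600 ms after frames that preceded hits. Match weak-frame trials to strong-frame trials on reaction time, without reuse, allowing gaps of 5, 10 and 15 ms in turn. Average strong minus weak. Then take strong frames alone and subtract the slowest third's amplitude from the quickest third's. Compare both results with the original difference, using intervals that treat volunteers as the unit.

Remedy: If the effect disappears at equal speed but returns between quick and slow trials, describe it as cue use and estimate retention from the forced-choice test. If it survives all three gaps, it carries cue information beyond speed, though that alone does not make it a memory scale.

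Caution: This pattern has not appeared in every laboratory, so confirm it in each sleep group. Inspect pair counts too, because people who ignore the frames match most easily.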